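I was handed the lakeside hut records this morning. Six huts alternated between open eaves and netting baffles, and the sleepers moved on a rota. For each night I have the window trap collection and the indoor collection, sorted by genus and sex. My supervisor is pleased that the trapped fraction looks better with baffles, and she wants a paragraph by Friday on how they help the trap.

My first thought is that mosquitoes unable to leave by the eaves try the window. But netting that hinders leaving might also hinder arriving. If trap and room start level and the room count merely halves, my fraction goes from a half to two thirds without one extra capture. Neither the rota nor a small P value would tell me which had happened.

So the paragraph waits until I have trap, room and total catches per hut-night, with anophelines and culicines kept apart. I'll model each count with terms for baffles, hut, sleeper and date, and extract the baffled-to-open ratios and their intervals. The trap ratio matters most.

If it rises while the total holds up, I can suggest diversion. If it stays near or below one while the room count drops, I'll write, "The fraction rose because fewer mosquitoes were found indoors, and increased capture was not demonstrated." A smaller total would hint at restricted entry, though nobody counted arrivals.

Other groups' results are inconsistent, so I mustn't assume either outcome. Anyone using these notes should check the counts too, including whether the intervals leave room for a real gain.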